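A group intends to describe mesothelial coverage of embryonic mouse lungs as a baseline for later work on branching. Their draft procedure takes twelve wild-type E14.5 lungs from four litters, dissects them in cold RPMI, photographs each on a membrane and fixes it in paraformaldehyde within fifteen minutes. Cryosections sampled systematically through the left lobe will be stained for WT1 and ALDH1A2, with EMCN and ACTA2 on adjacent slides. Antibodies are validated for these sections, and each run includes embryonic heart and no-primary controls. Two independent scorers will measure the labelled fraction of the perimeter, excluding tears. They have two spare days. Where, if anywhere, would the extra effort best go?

Nearly continuous labelling around the lobe would be a plausible finding at E14.5. It could be imitated by nonspecific staining at the section edge, but the antibodies are validated on these sections and no-primary controls would reveal secondary binding or autofluorescence. Neither marker is exclusive to mesothelium, although their combination in the outermost cell layer is persuasive. Adjacent EMCN and ACTA2 sections help locate nearby endothelium and smooth muscle. They cannot establish co-expression in individual cells, but a coverage measurement does not require that.

Patchy or absent labelling would raise different explanations. A failed staining run would show in the embryonic heart, whose epicardium provides an appropriate positive control. WT1 is nuclear and naturally leaves spaces between labelled nuclei, but cytoplasmic ALDH1A2 helps follow the cells between them. Loss or remodelling of the surface during culture is not a credible concern, since the lungs are dissected cold and fixed within fifteen minutes. The membrane serves only as a brief support for photography.

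Handling could still scrape away some of this thin layer. Visible tears are excluded, however, and the photographs give a record of gross damage. Subtle abrasion cannot be ruled out entirely, but it is unlikely to produce the same anatomical pattern across twelve lungs. Systematic sectioning guards against selecting unusually complete or bare regions, four litters show whether the pattern depends on one pregnancy, and two scorers expose ambiguous boundaries.

The resulting claim is modest, namely the fraction of the left lobe perimeter carrying mesothelial markers at one stage. Lineage tracing, additional ages or cultured explants would answer other questions, which belong with the later branching experiments. Another marker or imaging method would need its own validation, without an evident gap in this description for it to fill.

No addition is likely to change the baseline enough to justify the time. The group should run the procedure as drafted and keep the two days for other work.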